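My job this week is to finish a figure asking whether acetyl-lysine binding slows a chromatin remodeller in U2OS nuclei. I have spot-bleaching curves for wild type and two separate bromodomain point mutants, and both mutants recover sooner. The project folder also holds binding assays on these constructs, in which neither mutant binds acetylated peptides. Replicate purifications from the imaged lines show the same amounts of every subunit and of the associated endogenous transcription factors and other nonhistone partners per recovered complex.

What could make the obvious conclusion wrong? It fails when a pocket mutation also detaches the complex from a slow cellular partner. The complex can look fully assembled and still move faster for a reason unrelated to the pocket. Had I received only evidence of assembly, I would be asking for partner measurements now.

But the purifications cover the outside partners, and their amounts per complex are unchanged. The intended defect has also been shown in our own constructs, and two independent substitutions agree. I have no reason to hold up the figure or order more mutants.

I will subtract background from the spot and reference signals, take their ratio, and divide by its prebleach average. From each half-recovery time t½, I will estimate an apparent diffusion coefficient as 0.22w²/t½, with w the radius of the uniform circular spot. Then I will plot the individual cells, compare the constructs across replicates, and write that acetyl-lysine binding helps restrain this remodeller in these cells.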